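Golgi-Cox staining is meant to reveal the shapes of neurons by soaking brain in metal salts for weeks. Unfixed, previously frozen human tissue digests itself at the usual warm temperatures, probably before the stain gets in. Few neurons appear, unless thin slabs are stained in ice water.

Plasma arginine is meant to reflect what circulated in an animal. In mouse blood held on ice for a couple of hours, most of it can disappear, probably converted by the enzyme arginase. Prompt separation and freezing are advised. Both methods give a sample's own enzymes time to remove what matters.

**Exercise**

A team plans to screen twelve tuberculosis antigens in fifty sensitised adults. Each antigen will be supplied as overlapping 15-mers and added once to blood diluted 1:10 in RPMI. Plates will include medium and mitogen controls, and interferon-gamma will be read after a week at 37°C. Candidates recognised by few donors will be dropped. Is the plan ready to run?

**Solution**

A digestible ingredient faces a long, warm incubation with active enzymes, so less of it is likely to remain as time passes. The peptides correspond to the neurons and the arginine, and blood proteases are the probable consumers. Responses could read low and good candidates be discarded, even with perfect mitogen wells. Chilling or removing the cells would stop this assay altogether.

The plan needs revising, because peptide pools can yield little interferon-gamma in week-long whole blood despite working overnight.

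- Use recombinant proteins at 5 µg/mL, aiming below 0.1 EU/mL of endotoxin.
- Include a known antigen and an irrelevant protein, produced as the candidates are.
- Published experience is mixed, so first test the known antigen in both formats, overnight and for a week, in sensitised and unexposed donors.
- If only peptides are affordable, switch to an overnight assay.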